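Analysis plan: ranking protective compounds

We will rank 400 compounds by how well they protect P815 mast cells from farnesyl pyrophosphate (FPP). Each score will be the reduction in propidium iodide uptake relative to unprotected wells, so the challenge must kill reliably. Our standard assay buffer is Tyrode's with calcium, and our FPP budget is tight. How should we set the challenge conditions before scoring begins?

Defaulting to Tyrode's can cost several times more FPP than giving it in calcium-free saline and adding calcium, which killing requires, last. Buffer composition may explain that saving, so we will test the order too. One pilot plate will titrate 0–60 µg/mL in Tyrode's, calcium-first saline, and saline receiving CaCl₂ ten minutes after FPP. All will finish at 2 mM calcium, timed from when both reagents are present. We will screen with the delay if it wins, with calcium-first saline if both salines win equally, and otherwise with Tyrode's.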